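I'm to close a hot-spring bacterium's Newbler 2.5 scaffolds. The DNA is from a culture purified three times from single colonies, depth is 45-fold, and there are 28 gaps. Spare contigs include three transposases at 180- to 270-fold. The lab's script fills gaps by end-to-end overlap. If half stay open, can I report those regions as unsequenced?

Mixed strains are the obvious worry, but three rounds of colony purification make that unlikely. What bothers me more is that the script rejects anything short of a fixed ideal, unseen. Real cases that can never reach the ideal then get recorded as absent. An HIV antibody whose inhibition plateaus below 50% vanishes that way under a half-inhibition cutoff.

My transposases look like four to six copies each, collapsed. Such contigs often end in one locus's flanking sequence, so they can't align to the end anywhere else. I could be calling regions unsequenced while holding their sequence.

So I'll BLAST 1,000 bases from each gap edge and keep properly oriented local hits above 95% identity that run into the gap, mismatching tips included. After inspecting them, I'll trim each disagreeing repeat tip, let the unique flank stand, and merge without duplicating the overlap.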